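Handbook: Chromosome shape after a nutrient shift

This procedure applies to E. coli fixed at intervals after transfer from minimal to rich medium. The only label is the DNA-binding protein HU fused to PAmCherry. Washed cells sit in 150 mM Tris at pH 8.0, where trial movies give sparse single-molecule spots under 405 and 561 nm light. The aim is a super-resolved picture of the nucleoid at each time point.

1. Check the label before choosing a buffer. Plain buffer can cost photons when DNA is imaged with transiently binding JF503, JF549 or JF646 Hoechst conjugates, which are brighter in Tris with cysteamine (MEA) than in PBS. These cells carry only PAmCherry, so that concern does not arise.
2. Keep the thiol-free 150 mM Tris at pH 8.0. Reducing buffers can impair photoactivatable proteins, so adding MEA would risk the only signal you have.
3. Add fiducial beads and let them settle, because the stage will drift during a long movie.
4. Excite at 561 nm and begin with very weak 405 nm activation, so that molecules appear one at a time. Increase the activation gradually as the unused pool shrinks.
5. Record until few new molecules appear, using the same illumination scheme for every time point to keep the samples comparable.
6. Fit the spots, correct drift and estimate precision. Then merge consecutive detections of each molecule, so that long-lived spots do not receive extra weight, and render the nucleoids as usual.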